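When two processes push a reading the same way, assigning it all to one exaggerates that one. An animal cell entering mitosis gains buoyant mass by making new material, but can also gain it by swelling, possibly through ion uptake. Its weight gain then overstates biosynthesis.

Losses behave similarly. A water-shy drug incubated with liver enzymes disappears partly through metabolism and partly by routes that remain unexplained. Counting every missing molecule as metabolised makes the enzymes look more active than they are.

**Exercise**

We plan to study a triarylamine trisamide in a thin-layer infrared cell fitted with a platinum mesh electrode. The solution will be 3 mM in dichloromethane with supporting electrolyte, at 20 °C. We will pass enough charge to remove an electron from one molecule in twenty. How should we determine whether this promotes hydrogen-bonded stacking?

**Solution**

The customary calculation treats all missing free N–H absorbance as bonding, yet this treatment may move that reading in two ways. Stacking corresponds to biosynthesis or metabolism, and the spectral effect of oxidation to swelling or background loss. After photo-oxidation, a few percent of radical cations alter the spectra of several times as many molecules, probably through mixed-valence association. Suspect the same false impression of stacking at an electrode. Swelling can be inhibited separately, but oxidation is our trigger, so we must distinguish the products instead.

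Collect spectra as charge passes, alongside an unoxidised control with the same electrolyte and age. Look for oxidised species near 3200 and 1566 cm⁻¹, rechecking the positions in this medium. If free N–H loss follows their growth, oxidation may account for it. Report bonding as an upper bound, without deducting the 5%. Accept stacking only if bands near 3290 and 1655 cm⁻¹ grow beyond the control and scattering confirms assembly.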